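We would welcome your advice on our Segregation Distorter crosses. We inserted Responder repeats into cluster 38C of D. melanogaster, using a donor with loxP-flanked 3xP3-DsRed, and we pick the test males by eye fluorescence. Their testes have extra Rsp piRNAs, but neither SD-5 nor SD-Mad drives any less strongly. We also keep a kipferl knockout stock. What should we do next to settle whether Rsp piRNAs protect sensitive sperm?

Your test males still fluoresce, which means 3xP3 remains in 38C. That promoter could conceal protection despite the extra piRNAs. The precedent is slim, but your loxP sites make it easy to check.

Start by passing the chromosome through a Cre stock. Keep DsRed-negative derivatives, outcross Cre, and use PCR to establish that Rsp stayed and DsRed left. Retest these beside the fluorescent and parental chromosomes, matching backgrounds and using no fewer than ten males each. Report SD/(SD + w × non-SD), with w being the SD to non-SD progeny ratio from heterozygous females.

Resequence testes, watching overall 38C output too. Ask whether each driver depletes Rsp piRNAs against a non-driving control of equal Rsp copy number, since one that does not may be unresponsive.

Next, try the kipferl stock to boost native Rsp. Treat it as corroboration only after replicated sequencing shows more Rsp small RNAs in testes of your mutant SD males. Ovary data and RT-qPCR cannot establish that, and other repeats will also be affected.

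If both routes weaken drive, DsRed's cassette probably caused your original null.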